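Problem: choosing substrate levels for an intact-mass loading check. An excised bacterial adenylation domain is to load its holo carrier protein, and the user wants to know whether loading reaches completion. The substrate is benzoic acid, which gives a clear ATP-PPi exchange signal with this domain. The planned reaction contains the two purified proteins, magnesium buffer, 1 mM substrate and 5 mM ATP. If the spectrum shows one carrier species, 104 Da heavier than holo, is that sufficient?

The mass shift arises when the domain activates an acid with ATP and transfers it to the carrier's phosphopantetheine thiol. The protein gains the mass of the acid minus water, which is 104 Da for benzoic acid.

Excess substrate complicates this measurement when further units can join the first. A fungal glycine-activating module, for example, attaches several residues within minutes and so hides the single-residue peak. That is the reason for comparing limited and excess substrate when confirming amino acid loading.

Benzoic acid has no amino group or other site onto which a second unit could be condensed. Once a benzoyl group occupies the thiol, no chain can grow, however much substrate remains. The clear exchange signal also means that there is no silent screen to explain.

Run the single reaction with excess substrate as planned, and compare its spectrum with that of the starting holo protein. Report disappearance of the holo peak and its replacement by the +104 Da species as complete loading.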